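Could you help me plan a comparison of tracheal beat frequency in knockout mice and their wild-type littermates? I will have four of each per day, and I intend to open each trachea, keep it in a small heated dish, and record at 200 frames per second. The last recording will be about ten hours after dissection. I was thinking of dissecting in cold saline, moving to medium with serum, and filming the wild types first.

I would change both liquids and the filming order. Cold saline immediately costs about 40% of the beating cells, and warm saline stops beating within six hours. Serum medium works, but you can maintain frequency for your ten hours with three cheap, defined ingredients.

1. Make 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Potassium keeps the cells beating, and glucose prevents the slowing that otherwise appears by six hours.
2. Dissect in that solution and hold at 37.5 °C without added CO₂.
3. Image at the same temperature in about 100 µL. Keep the bath static and avoid heavy washing, which might make added calcium, magnesium or buffer necessary.
4. Alternate genotypes and match littermates for time since dissection. Frequency climbs roughly a third over six to twelve hours, even in complete medium, so filming the knockouts last could hide a defect.

Support for the glucose recipe is still preliminary. You can catch a large shortfall by splitting a few tracheas between it and L-15 with 10% serum for a full session. Plan on the salt and glucose bath as your default.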